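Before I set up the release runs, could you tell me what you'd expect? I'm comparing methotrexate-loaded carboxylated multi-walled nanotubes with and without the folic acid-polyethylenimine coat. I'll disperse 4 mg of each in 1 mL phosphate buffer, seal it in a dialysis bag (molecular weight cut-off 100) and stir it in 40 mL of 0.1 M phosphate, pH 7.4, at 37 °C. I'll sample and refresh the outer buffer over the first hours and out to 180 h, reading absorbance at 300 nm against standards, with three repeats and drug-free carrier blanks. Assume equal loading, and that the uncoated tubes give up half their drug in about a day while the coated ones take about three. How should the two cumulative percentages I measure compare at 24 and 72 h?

Suppose the runs ended with two flat curves despite linear standards, clean carrier blanks and agreeing repeats. None of those checks tests whether released methotrexate can leave the bag.

Methotrexate has a mass of about 454 Da and is a hydrated dianion at pH 7.4. A cut-off of 100, conventionally in daltons, is less than a quarter of that mass. Resolving release half-times of one and three days requires passage within a few hours, whereas this membrane should retain nearly all the drug. The 40 mL bath cannot act as a sink for drug that cannot reach it.

As specified, both measured percentages should be near zero at 24 and 72 hours, with any small difference giving no reliable measure of the coating's effect. Use a membrane of roughly 12–14 kDa, and first confirm that free methotrexate crosses it within a few hours. If the label actually means 100 kDa, size exclusion is not a problem. With a suitable membrane and approximately first-order release, rough expectations are 50% uncoated versus 21% coated at 24 hours, and 88% versus 50% at 72 hours.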